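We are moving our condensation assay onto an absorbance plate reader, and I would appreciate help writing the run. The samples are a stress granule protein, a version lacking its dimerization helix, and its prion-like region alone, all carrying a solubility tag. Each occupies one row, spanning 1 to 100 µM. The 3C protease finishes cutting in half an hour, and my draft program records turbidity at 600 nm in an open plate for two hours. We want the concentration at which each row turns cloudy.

Above all, lengthen the run. Your deletion and isolated region probably interact weakly, and such proteins can stay clear for 10–12 hours after cleavage at concentrations that later separate. A flat two-hour trace cannot show that a well is below threshold, and treating it that way could inflate the helix's contribution.

1. Concentrate the two weaker constructs while they are still tagged, and extend their rows to 300 µM or more if possible. Include blanks containing buffer and protease.
2. Add protease and immediately apply an optically clear seal. An open plate would lose water overnight and concentrate the protein. Verify cleavage on a gel using parallel samples.
3. Hold the plate at one temperature and record for at least 12 hours, checking that the seal has not fogged. Use the early readings for kinetics.
4. Compare all three rows at a single late time, chosen to suit the slowest construct.
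5. Read again at about 24 hours. If more dilute wells have become cloudy, extend the run and move the comparison time later for every row.
6. Inspect the wells under a microscope. Fibrils and aggregates also scatter light, so confirm round droplets in the cloudy wells, and check the neighboring clear wells for sparse ones.
7. Report each threshold as lying between the highest clear concentration and the lowest with droplets, along with time, temperature and buffer. Call it apparent unless you demonstrate equilibrium, for example through a stable supernatant concentration that is independent of total protein.

The 12-hour guideline rests on a narrow range of proteins and conditions, and slow nucleation is the likely explanation rather than a proven one. Your own traces will show what you need. Shorten later runs only if all three boundaries prove stable from an earlier time.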